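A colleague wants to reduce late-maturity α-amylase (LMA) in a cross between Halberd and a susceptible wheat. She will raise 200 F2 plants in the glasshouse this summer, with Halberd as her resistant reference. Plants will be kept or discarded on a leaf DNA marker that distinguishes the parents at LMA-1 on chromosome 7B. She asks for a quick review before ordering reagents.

The plan is sound. Halberd in a summer glasshouse deserves a moment's thought, because a cool shock in that season can make it express LMA. An enzyme cutoff tied to its grain would then be too generous. Reports from different labs are mixed, and anyone setting such a cutoff should check Halberd with and without the shock.

Here, however, the decision rests on leaf DNA. Halberd serves only to show what the resistant allele looks like in the marker assay, and its genotype is the same at any temperature. No enzyme reading enters the selection, so there is no cutoff to inflate.

The allele is also still worth having. Lines with resistant 7B alleles have the lowest LMA on average, even when they are shocked in summer, so enriching the population for Halberd's allele serves her aim.

She should run both parents and a no-template control on each plate, as usual, and repeat ambiguous calls. She can order the reagents and keep the plants homozygous for the Halberd allele.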